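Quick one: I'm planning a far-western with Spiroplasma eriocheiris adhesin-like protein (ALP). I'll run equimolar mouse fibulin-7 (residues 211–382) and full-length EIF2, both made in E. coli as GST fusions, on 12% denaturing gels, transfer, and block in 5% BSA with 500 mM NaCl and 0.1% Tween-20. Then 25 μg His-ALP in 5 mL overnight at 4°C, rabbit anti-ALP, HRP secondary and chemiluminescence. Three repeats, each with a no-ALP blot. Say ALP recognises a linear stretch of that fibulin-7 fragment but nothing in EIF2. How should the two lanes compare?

A far-western presents denatured, immobilised proteins to a soluble probe, so it favours interactions that need only a short stretch of sequence. A linear site in fibulin-7 should therefore remain available after electrophoresis and transfer, and bound ALP will be picked up by your antibodies.

Each fusion also presents GST, which raises the question of whether ALP could bind the tag. However, your two lanes carry the same tag in equimolar amounts. Tag binding would light up both, so it could not reasonably explain a band confined to fibulin-7. GST–EIF2 is already doing the job of a tag control.

You should see a clear band in the fibulin-7 lane at roughly 45 kDa, made up of about 19 kDa of fragment and 26 kDa of GST, and nothing above background at the GST–EIF2 position. The no-ALP blots should be blank at both positions. Band strength may vary among the three repeats, but the pattern should hold, and it would support direct binding of ALP to residues 211–382.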